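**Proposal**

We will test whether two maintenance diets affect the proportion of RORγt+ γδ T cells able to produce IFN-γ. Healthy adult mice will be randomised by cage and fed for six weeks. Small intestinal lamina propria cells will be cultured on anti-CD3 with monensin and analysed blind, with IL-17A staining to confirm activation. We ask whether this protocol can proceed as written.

**Review**

The proposal draws a general conclusion about ability from one isolated trigger. Responses that need two signals vanish in such tests, while controls that need only one still pass. In gut organoids, prostaglandin induces repair stem cells in both fresh and settled cultures, yet an enhancer can work only in fresh ones, probably because it needs a regulator briefly activated by passaging.

IL-17A would offer the same false comfort as that prostaglandin control. Anti-CD3 alone can induce it in these cells while eliciting almost no IFN-γ. Both groups would probably sit at background, and the authors would conclude that diet is irrelevant without having measured the capacity in question.

I recommend revising the stimulation. Prime with mouse IL-23 (40 ng/mL) for 3 hours without monensin, then add PMA (50 ng/mL), ionomycin (750 ng/mL) and monensin for 3.5 hours. Please do not substitute IL-12: despite its reputation, it detects fewer producers here, principally fewer that also make IL-17. Include unprimed and monensin-only wells from every preparation, and report IFN-γ single and double producers for each diet after subtracting the monensin-only background.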